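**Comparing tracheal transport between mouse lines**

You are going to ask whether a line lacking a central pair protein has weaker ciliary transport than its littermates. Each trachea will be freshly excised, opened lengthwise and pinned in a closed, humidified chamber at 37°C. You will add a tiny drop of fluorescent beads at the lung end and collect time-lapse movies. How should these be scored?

The trachea lies outside the animal in still air, so no breathing acts on the beads. In anesthetized mice, breathing can move liquid tracer well enough to disguise ciliary failure. Not all labs see the same effect, which is why live setups need checking. This chamber has neither airflow nor breathing motion, and ordinary bead tracking answers the question.

1. Mount every trachea promptly and keep it warm and moist, because cooling and drying slow transport.
2. Apply the same bead volume at the same position, so that differences in loading do not become differences between lines.
3. Record at a fixed frame interval with a calibrated scale, since speed requires both time and distance.
4. Divide each bead's displacement toward the larynx by the elapsed time. Include stationary beads, because dropping them would flatter a poorly transporting sample.
5. Average the speeds within each trachea, since the mouse is the independent replicate.
6. Compare the two lines, and report a lower speed in the mutants as reduced ciliary transport.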